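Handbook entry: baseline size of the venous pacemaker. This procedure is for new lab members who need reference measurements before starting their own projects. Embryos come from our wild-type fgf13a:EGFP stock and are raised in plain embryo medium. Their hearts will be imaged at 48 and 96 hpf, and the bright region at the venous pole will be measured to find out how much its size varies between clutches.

This reporter misleads in nr2f1a;isl1 double mutants, where labelled epicardial cells build up on the venous atrium and help imitate an enlarged pacemaker. These embryos are wild type. Their epicardial labelling is faint and sparse, so bright signal in the venous muscle marks pacemaker cells and can be measured directly.

1. Stage the embryos and mount them in the same orientation, because age and viewing angle both affect apparent size.
2. Choose an exposure that does not saturate the venous pole and keep it for every clutch, so that boundaries are comparable.
3. Capture each heart at the same phase of the beat, because contraction changes the outline.
4. Outline the bright venous domain using one fixed threshold. Leave out the atrioventricular node and sinus venosus, since they express EGFP but are not the structure being measured.
5. Summarise the areas by clutch and age, so that differences between clutches can be told from differences between siblings.

Enter these areas in the reference table as pacemaker domain size, with no additional staining.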